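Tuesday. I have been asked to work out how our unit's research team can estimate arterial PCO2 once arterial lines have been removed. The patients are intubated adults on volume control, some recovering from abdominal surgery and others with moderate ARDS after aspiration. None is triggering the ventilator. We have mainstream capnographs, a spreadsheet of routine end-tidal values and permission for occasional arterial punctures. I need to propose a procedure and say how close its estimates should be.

My first thought is to add a constant, but the shortfall is around 5 mm Hg in ordinary anaesthesia, about double that in ARDS, and larger with hypercapnia. I would risk missing the patients I most want to find.

I can shrink the gap itself with a long hold and a long breath out. If it were fixed dead space, that breath would still read low. Instead it should land 1–2 mm Hg above arterial, probably because alveolar gas mixes towards venous levels, closed units reopen, slow units empty and the analyser catches up. So I must not add a correction afterwards.

My bedside sequence will be as follows.

1. I confirm with the clinician that the patient is haemodynamically stable, passive and fit for a pause, and I log the usual end-tidal value.
2. I switch to 10 breaths per minute at I:E 1:2 for a 4-second expiration, leaving oxygen alone.
3. I hold end-inspiration for the full 10 seconds.
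4. I release and log PCO2 as the first exhalation ends. I need a plateau and a clean flow trace, since efforts can pull the number down.
5. I put the original settings back. I won't average quick repeats, because holds may carry over.

With an error SD around 3, I should allow 6–7 mm Hg either side of the bias. Anything above 48 suggests hypercapnia, though a lower value cannot rule it out.

The evidence is slim and may not extend to aspiration. I will schedule punctures immediately before holds and compute the mean difference ±1.96 SD for both readings, allowing for clustering by patient. In ARDS I expect less bias and less scatter. In the surgical patients, simply adding 5–6 may do as well.

We will still need blood gases for severe ARDS, hypocapnia, instability, brain injury and whenever tight control matters.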